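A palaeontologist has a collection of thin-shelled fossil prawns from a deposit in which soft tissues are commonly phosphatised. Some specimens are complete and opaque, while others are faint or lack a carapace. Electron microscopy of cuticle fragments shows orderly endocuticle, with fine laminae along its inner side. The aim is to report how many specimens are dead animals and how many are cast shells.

Question 1. What error follows from calling every laminated specimen a probable carcass?

Answer. Moults get counted as deaths. The expectation that inner layers disappear before shedding comes from thick-shelled lobsters, but prawn moults can retain them. How often is unknown, so lamination alone means "indeterminate".

Question 2. Which observation should decide instead, and how is it secured?

Answer. Muscle should decide. Its presence establishes a carcass, while its absence counts only if similar specimens in those beds routinely preserve it. Search under visible and 365 nm light. Because cuticle also luminesces, take spectra at several spots on empty-looking bodies, scale each to its peak, and compare them with both tissues from that deposit.

Question 3. A well-exposed body lacks the expected muscle and its carapace, but the sternum, limbs and pleon remain joined. Its lamination is perfect. What is it?

Answer. It is a moult. The selective carapace loss strengthens that verdict, provided the water was calm and covering was rapid. The lamination does not count against it.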